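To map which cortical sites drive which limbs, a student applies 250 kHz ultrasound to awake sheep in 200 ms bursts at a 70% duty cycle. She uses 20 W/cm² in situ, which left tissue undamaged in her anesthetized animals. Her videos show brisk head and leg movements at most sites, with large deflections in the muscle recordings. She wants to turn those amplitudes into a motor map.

The intensity was carried over from anesthesia without checking awake tolerance.

**Can these movements define the map?** They cannot, because they probably reflect disturbance, which can occur without tissue damage.

**What should she do first?** She should give each sheep five bursts, lowering the intensity and retesting until it stays calm. Many may need roughly 5 W/cm², although that estimate is tentative.

**What should she then map?** She should collect new muscle recordings and map only responses absent from intensity-matched off-target and no-ultrasound controls. Visible limb movement may disappear entirely.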